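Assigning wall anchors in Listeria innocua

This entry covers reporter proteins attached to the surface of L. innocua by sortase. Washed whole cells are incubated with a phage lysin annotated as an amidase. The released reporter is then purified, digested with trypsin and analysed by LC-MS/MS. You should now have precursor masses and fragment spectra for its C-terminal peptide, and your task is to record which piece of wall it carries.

1. Search stems with and without the first L-Ala (71.037 Da), allowing for amidation. Annotations can mislead, and whole cells carry their own hydrolases.
2. Treat a stem containing one Ala, one Glu and one diaminopimelate as ambiguous, because a trimmed tetrapeptide and an untrimmed tripeptide share a formula.
3. Decide using several concordant fragments. Losing Glu (129.043 Da) while retaining Ala puts Glu first, and losing 89.048 Da puts Ala last. Untrimmed tripeptides should lose 71.037 and 200.080 Da.
4. Keep both candidates until then, because trimming in C. difficile digests may not carry over to Listeria.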